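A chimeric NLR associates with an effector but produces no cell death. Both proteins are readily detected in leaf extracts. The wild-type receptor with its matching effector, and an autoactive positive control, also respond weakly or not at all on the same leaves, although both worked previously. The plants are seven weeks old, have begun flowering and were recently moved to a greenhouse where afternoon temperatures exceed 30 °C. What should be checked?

Check the plants and their growing conditions first. With both positive controls failing, this experiment says nothing yet about whether the chimera can signal. Heat is the likeliest cause, since many NLR responses are suppressed at around 28 to 30 °C even when the proteins accumulate. Age probably contributes, as flowering plants respond less reliably.

Assuming this is Nicotiana benthamiana, repeat on four- to five-week-old plants that have not flowered, grown at 22 to 24 °C and kept there after infiltration. Use young, fully expanded leaves, and put the chimera with effector, the wild-type pair, the autoactive control and each component alone on the same leaf. Rotate positions across at least six plants and score daily from days two to seven. A temperature logger at leaf height is worthwhile, because a sunny bench can be much hotter than the greenhouse sensor reports.

To separate heat from age quickly, move a few of the existing plants to 22 °C for two or three days, then infiltrate the controls alongside plants left in the greenhouse. Recovery implicates heat, whereas a response only in young plants suggests age or lasting stress.

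If the controls also fail on young, cool plants, restreak the strains from glycerol stocks, verify the plasmids and prepare fresh infiltration buffer with 150 to 200 µM acetosyringone. Use the densities that worked before, typically an OD600 of 0.2 to 0.5 per strain. Blot for the control proteins too, although good expression of the test pair makes a general delivery problem unlikely.

Only when the controls work does a silent chimera become informative. Association need not trigger activation. If you swapped an integrated domain, the original effector may still associate through the rest of the receptor, so include a domain-deleted receptor in the co-IP. To test signalling, introduce an autoactivating MHD mutation, provided it works in the parent receptor. Cell death would show that the chimera can signal and suggest that effector association fails to switch it on. No death would point to incompatible domains or disrupted folding, best addressed with different junctions or a smaller swap.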